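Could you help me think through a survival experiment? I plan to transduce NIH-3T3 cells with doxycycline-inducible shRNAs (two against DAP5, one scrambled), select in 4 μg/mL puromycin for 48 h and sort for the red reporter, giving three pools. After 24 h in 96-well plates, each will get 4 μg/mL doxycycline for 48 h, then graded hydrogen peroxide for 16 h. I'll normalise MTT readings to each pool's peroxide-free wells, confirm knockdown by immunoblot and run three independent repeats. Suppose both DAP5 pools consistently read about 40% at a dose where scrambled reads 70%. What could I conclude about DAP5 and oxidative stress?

If this result turned out to mislead me despite a good immunoblot and a well-behaved scrambled control, I would look first at how many cells were present when the peroxide went on. Cells consume peroxide, so sparser wells receive more per cell. DAP5 depletion can slow proliferation, and normalising to peroxide-free wells corrects the starting signal without correcting that exposure.

How big would the gap need to be? On a typical killing curve, I would roughly estimate that moving from 70% to 40% takes about one and a half times the effective dose, which means at least a third fewer cells. The pools grow uninduced for the first day, and depleting the protein takes much of the next two, so I would expect a smaller gap, perhaps 10–20%. That could inflate the effect, but probably would not create it. The raw peroxide-free absorbances will give me a first check, and only if they were substantially lower would I repeat with seeding adjusted to match density at treatment.

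I also wonder whether selection and sorting could have produced pools with different inherent sensitivities. However, all three undergo the same handling, with the hairpins uninduced, and each averages over many integration events. Both DAP5 pools would have to differ from scrambled by a large amount and in the same direction by chance. That is unlikely without a severe bottleneck, and wells without doxycycline would reveal it. Doxycycline itself is common to all three pools.

I would conclude that DAP5 depletion sensitises NIH-3T3 cells to hydrogen peroxide, supporting a role for DAP5 in tolerating oxidative stress. Agreement between two hairpins makes an off-target explanation unlikely. I would describe the result as reduced MTT viability and report the shift across the whole dose curve. It would not yet establish increased cell death specifically, or show that DAP5 protects by translating particular stress-response mRNAs.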